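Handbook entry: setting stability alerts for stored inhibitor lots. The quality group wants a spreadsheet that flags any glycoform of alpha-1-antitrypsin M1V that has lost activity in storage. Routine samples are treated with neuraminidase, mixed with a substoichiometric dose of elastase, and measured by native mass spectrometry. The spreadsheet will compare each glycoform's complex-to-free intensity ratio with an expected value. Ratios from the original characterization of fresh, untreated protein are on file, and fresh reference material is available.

1. Build the expected values from desialylated reference material. The filed ratios include a core fucose advantage that disappears with the sialic acids, although the fucose stays attached. Borrowing them would overpredict fucosylated binding and make sound lots look selectively damaged.
2. Run untreated and desialylated aliquots at the routine elastase dose in at least three independent experiments, so that digestion is the only difference.
3. Verify complete digestion, since a leftover sialic acid (291 Da) can pass for two fucoses (292 Da).
4. For pairs differing only by one fucose (146 Da), calculate R = complex intensity/free inhibitor intensity and F = R(monofucosylated)/R(non-fucosylated). This isolates the fucose contribution.
5. Give each desialylated pair one shared expected ratio when F and its uncertainty fall within assay tolerance around one. If F is higher, look for residual sialylation and overlapping adducts before setting alerts.
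6. Keep separate references for sialylated M1V, where the advantage persists.
7. Revalidate for any new protein, variant or digestion. Desialylated alpha-1-antichymotrypsin, for example, still needs glycoform-specific references.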